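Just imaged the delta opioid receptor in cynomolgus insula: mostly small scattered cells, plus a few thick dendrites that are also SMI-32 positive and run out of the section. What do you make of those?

I'd leave them unclassified until you find their cell bodies. SMI-32 mainly labels a subset of pyramidal cells in layers 3 and 5, but it can also label dendrites of large multipolar neurons that are probably interneurons. Your small scattered cells are probably interneurons, so if obvious pyramids are receptor-negative, these few dendrites may belong to interneurons too. In ventral anterior insula, layer 5 von Economo neurons are also candidates and can be SMI-32 positive, but you can't identify one without its soma.

First check that the receptor signal is real, because bright SMI-32 dendrites are just where bleed-through or secondary cross-reactivity would show. Look for equally bright SMI-32 dendrites with no receptor label in your existing images, which would argue against both. Then scan sequentially and run one section without the receptor primary and another with the receptor antibody alone. If signal persists without the primary, narrow the detection window and use highly cross-adsorbed secondaries. If the dendrites appear with the receptor antibody alone, SMI-32 isn't responsible.

Next, take stacks with a 60x or 63x oil objective at about 0.3 µm steps and inspect the orthogonal views. Label within the shaft supports dendritic expression, whereas beads along the outside could be receptor-positive terminals. To find the parent cells, follow the dendrites toward their thicker ends and stain the adjacent sections, using blood vessels as landmarks. Choose places where the cut runs perpendicular to the pia, since dendrites there more often stay attached to their somata.

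Also pair the receptor with neurogranin or CaMKIIα, keeping the receptor antibody and protocol the same, since weaker staining can hide overlap. Overlap plus a pyramidal soma with a dominant dendrite toward the pia supports pyramidal expression. No overlap plus several comparable radiating dendrites suggests interneurons. Test that with GAD67 and parvalbumin, though a negative result is inconclusive.

For now, I'd describe them as receptor-immunoreactive, SMI-32-positive dendrites of undetermined origin and leave them out of cell counts. Delta receptor antibodies have a poor specificity record, so before claiming pyramidal expression, run RNAscope for OPRD1 with SLC17A7 and GAD1. That can also reveal expressing cell bodies that hold too little protein to stain.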